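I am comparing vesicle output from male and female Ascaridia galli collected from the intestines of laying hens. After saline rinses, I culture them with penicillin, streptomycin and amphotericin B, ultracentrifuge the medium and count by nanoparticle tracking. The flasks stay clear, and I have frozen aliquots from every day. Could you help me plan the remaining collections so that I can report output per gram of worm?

Counts like yours arise when small objects in the resuspended pellet scatter light, whatever their origin. Intestinal worms can bring mycoplasma that survives your rinses and drugs, then pellets with vesicles. Clear flasks, blank agar and low endotoxin would not exclude it, and unequal carriage could resemble a sex difference.

Start by testing your frozen aliquots with mycoplasma PCR. Until then, their status is unknown.

Next, pilot ciprofloxacin. The doses come from limited Ascaris work, so compare cultures with and without it for mycoplasma, motility, particle yield and vesicle activity. Prepare 0.9% saline with ciprofloxacin at 10 µg/mL, penicillin at 200 U/mL, streptomycin at 200 µg/mL and amphotericin B at 1.25 µg/mL. At 37 °C, give four quarter-hour washes and three hour-long washes, changing solution between them. Halve all four concentrations in serum-free RPMI and replace it daily, stopping before motility declines.

Give every daily harvest both a mycoplasma test and an agar plate. Compare the sexes using only harvests negative on both, and report particles per gram.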